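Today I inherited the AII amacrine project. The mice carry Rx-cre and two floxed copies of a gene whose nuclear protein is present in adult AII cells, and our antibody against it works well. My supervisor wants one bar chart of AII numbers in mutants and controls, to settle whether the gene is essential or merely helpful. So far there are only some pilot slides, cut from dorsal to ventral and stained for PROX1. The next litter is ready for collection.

What would a half-height bar mean? Either many AII cells can manage without the gene, or many never lost it. The pilot counts cannot distinguish these, because Rx-cre can be patchy outside nasal retina, and those slides bypass the nasal side.

The quickest useful step is to stain spare sections for PROX1 together with our protein. If the bright PROX1 nuclei bordering the inner plexiform layer still have it, they are escapers and say nothing about dispensability.

For the new litter, I need orientation marks made before enucleation and separate tubes for left and right eyes. I will flatmount the retinas and locate the fully deleted territory by antibody. I expect it to be nasal, but that pattern comes from a single colony, so my staining decides.

In each quadrant I will count one central and one peripheral field of about 0.045 mm². Mean density times retinal area gives the requested total, although it includes mosaic tissue. The chart should therefore lead with the deleted quadrant against its control counterpart and show the others alongside.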